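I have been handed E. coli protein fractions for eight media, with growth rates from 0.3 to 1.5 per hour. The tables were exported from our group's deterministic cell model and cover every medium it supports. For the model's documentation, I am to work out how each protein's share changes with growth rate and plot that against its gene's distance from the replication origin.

These fractions are computed, so a rerun would give identical numbers. With measured proteomes, one study's errors and choice of conditions can flip slopes and obscure a chromosomal trend. I would then fit several datasets separately, average their slopes by inverse variance, and subsample conditions to look for remaining noise. Here there is no measurement error, and I have every condition the question covers. Outside data would only blur the description of our model. I will regress ln(fraction) on growth rate once per gene and plot those slopes against position.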